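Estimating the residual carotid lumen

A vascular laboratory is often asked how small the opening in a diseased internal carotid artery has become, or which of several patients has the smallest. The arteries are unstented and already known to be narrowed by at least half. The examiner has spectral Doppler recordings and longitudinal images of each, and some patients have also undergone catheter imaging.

The customary approach equates a faster jet with a smaller lumen, which makes long lesions look tighter than they are. Although resistance arguments predict slower flow through a longer narrowing, velocity in patients tends to rise with length at a given area. The mechanism is unproven. The remedy is to relate velocity to length divided by area.

1. Record the highest peak-systolic velocity (PSV) and end-diastolic velocity (EDV) in m/s.

2. Measure lesion length, L, in millimetres during diastole, choosing the view in which it is longest. Include the entire narrowing, even its mild shoulders. This is the essential addition.

3. Calculate minimal area in mm² twice, as A = 0.31 × L/(PSV − 2.02) and A = 0.12 × L/(EDV − 0.63). A PSV of 3.0 m/s thus implies about 3 mm² for a 10 mm lesion but about 6 mm² for a 20 mm lesion.

4. Recheck the measurements if the answers differ markedly. The equations require PSV above 2.02 and EDV above 0.63 and are unstable near those values, so expect to lose a quarter or more of lesions. Reject areas exceeding the normal distal lumen.

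5. Flag lesions shorter than approximately 7 mm, for which no length effect is established.

6. Verify the method locally, because experience varies among laboratories. Take reference lengths from angiography, since intravascular probes slide with the heartbeat. Take reference areas from intravascular ultrasound or angiographic densitometry, since assuming a circle from diameter can roughly halve them. Refit velocity against L/A and retest the cutoff. In held-out patients, confirm that the model outperforms velocity alone and that errors no longer trend with length.

Duplex length is unvalidated, so compare observers. Individual areas are rough, can exaggerate differences and should never determine treatment alone. The method is not established for stents, near-occlusion, heavy calcification, contralateral stenosis of at least 50% or other arteries.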